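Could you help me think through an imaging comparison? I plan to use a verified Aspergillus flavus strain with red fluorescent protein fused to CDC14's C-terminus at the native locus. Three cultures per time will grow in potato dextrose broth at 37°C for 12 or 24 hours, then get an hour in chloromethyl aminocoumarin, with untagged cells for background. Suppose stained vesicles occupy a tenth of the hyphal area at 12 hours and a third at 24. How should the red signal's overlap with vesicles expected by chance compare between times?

If red signal is placed independently of the vesicles, the fraction landing on them should equal the fraction of hyphal area they occupy. Of 100 randomly placed spot centres, about 10 would fall on vesicles at 12 hours and 33 at 24 hours. The same proportions apply to diffuse intensity after background subtraction.

Optical blur could alter that if you score any contact as overlap. Resolution is roughly 0.3 µm, against perhaps 1 to 3 µm for the vacuolar compartments this dye stains. Adding a 0.15 µm margin enlarges their effective area by roughly 70% at the small end and 20% at the large end. That could compress the difference between times, but scoring spot centres or intensity within the same masks that gave your area fractions avoids it. Using those measured masks also accounts for any weaker dye loading in the denser culture.

The C-terminal tag could also disturb CDC14. Native-locus expression makes overproduction unlikely, and normal growth and septation beside your untagged strain would argue against a substantial defect. Even an impaired fusion would not change this calculation, because the baseline depends on the vesicle area measured in those same hyphae. It would matter when interpreting any overlap above chance as normal CDC14 behaviour.

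You should expect chance overlap to rise from about 10% at 12 hours to about 33% at 24 hours, a roughly 3.3-fold increase with no change in targeting. For each hypha, divide the fraction of background-corrected red signal inside vesicles by its vesicle area fraction, using the same optical plane. A value near one means chance overlap. For example, observed overlaps of 20% and 67% would represent the same twofold enrichment at both times.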